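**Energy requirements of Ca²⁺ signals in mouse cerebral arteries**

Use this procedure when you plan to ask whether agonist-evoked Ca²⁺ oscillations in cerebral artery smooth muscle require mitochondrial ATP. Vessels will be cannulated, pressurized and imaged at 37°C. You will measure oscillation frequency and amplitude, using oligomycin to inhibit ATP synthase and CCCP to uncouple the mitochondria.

Suppression by both drugs is insufficient evidence of ATP dependence. In opened mesenteric arteries from male rats, in 30 mM K⁺ at 20°C with wortmannin, oligomycin inhibits oscillations at least partly through increased reactive oxygen species (ROS). CCCP works differently. Laboratories do not all obtain the same result, and warm, pressurized mouse vessels may or may not share the effect, so test them as follows.

1. **Pair every treatment with MitoTEMPO.** Prepare vehicle, 1 µM oligomycin and 1 µM CCCP, each with and without 10 µM of this mitochondrial antioxidant. This is the essential step, because in the rat preparation it lessens oligomycin's inhibition without altering CCCP's.

2. **Record before and after treatment at fixed times.** Matched timing keeps rundown from passing for a drug effect.

3. **Inspect the controls first.** Vessels given vehicle or only MitoTEMPO must go on oscillating. If they stop, correct the conditions before interpreting the inhibitors.

4. **Assay both total ROS and superoxide.** An increase can escape a probe that detects only superoxide.

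5. **Judge relief against MitoTEMPO's own effect.** Where recovery exceeds that effect, do not describe the relieved inhibition as ATP dependence. Incomplete recovery is compatible with contributions from both ROS and ATP loss.

6. **If there is no relief, examine the ROS data.** Confirm that MitoTEMPO prevented any increase, because an ineffective antioxidant excludes nothing.

7. **Measure ATP whenever either drug inhibits despite MitoTEMPO.** The Ca²⁺ trace cannot tell you whether ATP fell.

8. **If oligomycin has no effect, confirm its activity.** A fall in coupled respiration will serve. An active drug that spares the response leaves no inhibition to misread, so use it normally.

Complete these steps for each new vessel type, and base your conclusion on the antioxidant, ROS and ATP results together.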